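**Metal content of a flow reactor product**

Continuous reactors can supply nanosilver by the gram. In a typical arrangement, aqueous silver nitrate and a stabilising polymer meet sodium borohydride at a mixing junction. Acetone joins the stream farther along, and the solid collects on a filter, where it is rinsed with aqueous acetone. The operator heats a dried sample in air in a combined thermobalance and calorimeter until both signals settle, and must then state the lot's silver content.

Reporting the final mass as silver risks overrating the lot. Borohydride yields sodium borate, which acetone can deposit on the filter and acetone-rich rinses remove poorly. Heating dehydrates this salt without removing it, so settled signals establish only a maximum silver content.

Instead, digest a known mass of product in nitric acid and determine silver by plasma emission spectroscopy. Report silver mass divided by sample mass. Where this falls short of the residue fraction, analyse for boron and sodium. Any borate can be removed by ultrafiltration in water, followed by a fresh assay.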